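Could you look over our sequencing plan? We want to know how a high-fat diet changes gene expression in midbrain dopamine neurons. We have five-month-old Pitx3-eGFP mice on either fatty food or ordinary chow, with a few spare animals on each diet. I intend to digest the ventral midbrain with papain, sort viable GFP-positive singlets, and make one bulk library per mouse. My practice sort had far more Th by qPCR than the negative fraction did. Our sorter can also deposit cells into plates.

A Pitx3-eGFP pool includes mostly medial neurons with little dopamine transporter (Dat, Slc6a3), and about half of those are not dopaminergic. Dat-low cells can go from around a tenth of labelled cells in tissue to most of your sort, possibly because long-projecting dopamine neurons survive poorly. A quarter of each library could come from the wrong cells, and your Th qPCR would still look excellent.

1. Decide what you mean by dopamine neurons. I suggest the classical Dat-high population, with a statement that Th-positive, Dat-low subtypes are excluded.

2. Section the spare mice from both diets. Count GFP, TH and Slc6a3 overlap throughout the midbrain, including the midline.

3. Add a second test of identity, which is the change that matters most. With your present mice, index-sort into plates and sequence single cells. Sum counts per mouse from clusters co-expressing Th, Slc18a2 and Slc6a3, keeping Dat-low clusters apart. Gate on GFP brightness only if the index data show that it separates them. For bulk libraries, you would need to breed in a Dat-Cre-driven red reporter and validate a sort of live, nucleated, double-positive singlets.

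4. Check an aliquot cell by cell for Th-negative neurons expressing Nxph4 and Slc17a6, or Gad2 and Slc32a1. Do not reject Th-positive cells merely for sharing those markers.

5. For each cell group on each diet, calculate relative recovery as [s/(1−s)]/[t/(1−t)], where s is its sorted fraction and t its fraction of labelled cells in sections. The size of the bias is poorly established, so use your own values.

6. Take abundances from the sections, and weight subtype profiles by them if you want a representative average. If losses are severe, consider nuclei and repeat the comparison.

If you keep the original plan, report the results as diet effects in Pitx3-expressing neurons.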